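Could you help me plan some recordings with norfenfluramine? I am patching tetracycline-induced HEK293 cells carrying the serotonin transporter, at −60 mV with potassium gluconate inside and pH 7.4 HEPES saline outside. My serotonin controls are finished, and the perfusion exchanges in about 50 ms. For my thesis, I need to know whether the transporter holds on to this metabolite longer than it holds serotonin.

Most people would fit the buffer washout, but lipophilic amines load cells, then leak out and rebind, imitating slow release. Use a pH 5.5 bath from your first recording, and redo serotonin there. Some back-diffusion can survive acidification, so step each substrate from five to ten times Km straight into 100 µM cocaine at that pH. Any apparent difference may disappear entirely. Consider slow release, or a slow conformational step, only if norfenfluramine still lags. This has not worked uniformly across labs, so check it against buffer washes in your cells.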